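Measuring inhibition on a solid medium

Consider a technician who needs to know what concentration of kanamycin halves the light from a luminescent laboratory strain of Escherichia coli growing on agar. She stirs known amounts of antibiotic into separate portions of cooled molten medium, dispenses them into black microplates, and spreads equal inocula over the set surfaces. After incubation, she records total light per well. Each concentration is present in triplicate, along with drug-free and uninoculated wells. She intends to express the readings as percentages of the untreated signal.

This analysis is appropriate. Agar distorts whole-well measurements when an inhibitor starts at a local source, such as a colony, and fails to reach cells near the wall. Those cells form a luminous ring that masks inhibition elsewhere. When screening colonies, one therefore supplies the reporter in broth and, because colonies also compete with it, accepts only background-level signals at 24 to 48 hours.

Here the drug was stirred in before the agar set. Cells at the perimeter meet the same concentration as cells in the middle, and no second organism is present. The agar can stay, and intermediate readings can be used in the standard calculation.

1. Average the uninoculated wells to obtain the background, B, and the drug-free wells to obtain the control signal, C.
2. Check that C lies well above B and within the linear range of the reader. Inspect any discordant replicates for drying or uneven inoculation.
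3. Convert each reading, L, to percent light remaining with the formula 100 × (L − B)/(C − B).
4. Plot the percentages against the logarithm of concentration. The series should extend from little effect to nearly complete suppression, and should be widened if it does not.
5. Fit a sigmoidal curve and find the concentration at which it crosses 50%.
6. Repeat with independently prepared cultures and plates, and report the estimate with its variation between runs.

State the medium, inoculum, temperature and reading time, since each can shift the result. The value describes suppression of light under those conditions. A minimum inhibitory concentration requires a separate assessment of growth, and evidence of killing requires viable counts.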